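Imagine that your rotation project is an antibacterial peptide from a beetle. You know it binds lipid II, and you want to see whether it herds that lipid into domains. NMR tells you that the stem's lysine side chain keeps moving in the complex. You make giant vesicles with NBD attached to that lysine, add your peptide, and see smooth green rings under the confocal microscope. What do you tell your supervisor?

You say that the question is still open. A side chain can wave about while the backbone beneath it is held tight, and hanging a dye there may prevent the very clustering you came to see. So unless membrane data clear the stem itself, repeat the imaging with NBD at the omega tip of the undecaprenyl chain, keeping the pyrophosphate, sugars and pentapeptide untouched. Then drop the dye altogether. Add your peptide to supported bilayers containing 1 mol% native lipid II, look for assemblies by atomic force microscopy, and compare bilayers lacking lipid II.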